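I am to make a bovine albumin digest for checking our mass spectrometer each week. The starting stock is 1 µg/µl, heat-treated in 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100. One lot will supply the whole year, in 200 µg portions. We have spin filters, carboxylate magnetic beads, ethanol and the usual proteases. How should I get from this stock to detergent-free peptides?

Variation between albumin lots is the standard complaint about such digests, but a single lot disposes of that.

My instinct is to reject the beads. Albumin tolerates a good deal of ethanol, and a coat of SDS should make it repel a negative surface, particularly awkward when I am already below the pH that protocols recommend. But I notice that I am forecasting from properties that the procedure itself changes. Solubility belongs to a molecule in a given conformation and solvent, and once both are altered, the old value may say very little.

This albumin is unfolded, and it will meet the beads in a liquid that is mostly ethanol. That probably loosens the detergent and aggregates the protein onto the beads, while the concentrated MES screens the charges. My instinct would therefore overstate the loss, and have me discard a quick method for nothing. I couldn't calculate the capture from this argument, but it is known for this buffer: ethanol-driven bead capture, or SP3, leaves under a tenth of even pure albumin unbound at pH 6.0.

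So I will leave the pH alone. Each 200 µl portion gets 40 µl of beads at 50 µg/µl and five minutes of mixing, followed by 400 µl of absolute ethanol and five minutes of shaking. After two minutes on the magnet, I will save the supernatant for a gel, wash twice with 80% ethanol, and digest in 50 mM HEPES, pH 7.7, with 2 µg each of trypsin and Lys-C.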